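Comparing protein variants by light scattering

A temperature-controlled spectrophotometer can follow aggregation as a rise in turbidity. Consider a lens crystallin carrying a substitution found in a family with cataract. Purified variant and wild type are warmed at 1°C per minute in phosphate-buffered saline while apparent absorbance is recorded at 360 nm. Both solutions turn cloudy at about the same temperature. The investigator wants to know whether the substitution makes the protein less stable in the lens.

These traces cannot settle the question. Lens cells hold hundreds of grams of protein per litre, and such crowding favours self-association. A variant can match wild type in dilute saline yet aggregate more readily when space is scarce. The essential step is to heat both proteins with and without a crowder.

1. Bring each protein to 1 mg/ml in the same buffer, and dissolve Ficoll 70, a neutral polysaccharide, to 40% (w/v) in that buffer.
2. Mix one volume of protein with three of Ficoll stock or buffer. This gives four combinations at 250 μg/ml, in 30% Ficoll or none. Use a positive-displacement pipette for the viscous stock.
3. Run a pilot ramp to locate each transition, since crowding may move it.
4. Measure all four combinations at least in triplicate at the same heating rate. Subtract a protein-free blank for each medium.
5. Fit the midpoint, T, of each rise in turbidity. Ficoll changes refractive index and viscosity, so compare the proteins within each medium: ΔT = T(variant) − T(wild type).
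6. Report both ΔT values and ΔT(Ficoll) − ΔT(buffer), with confidence intervals. A clearly negative difference means that Ficoll selectively disadvantages the variant. An equal shift in both proteins does not.
7. Use native PAGE to look for small oligomers that turbidity misses. If the variant gains a cysteine, compare reducing and non-reducing gels for disulphide-linked dimers.
8. Before attributing an effect to crowding itself, vary the Ficoll concentration and compare it with dextran and sucrose. A similar effect from sucrose suggests a more general solvent effect.

Evidence on how often buffer hides a defect is thin, so no particular shift should be expected. The experiment also measures irreversible aggregation of already folded protein, and it does not establish equilibrium stability or how the crystallin folds inside a cell.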